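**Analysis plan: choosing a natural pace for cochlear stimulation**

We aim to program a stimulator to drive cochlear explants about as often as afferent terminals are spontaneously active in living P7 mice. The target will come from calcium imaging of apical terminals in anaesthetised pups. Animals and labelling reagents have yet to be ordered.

The target will be detected transients divided by minutes recorded, averaged across terminals within each pup and then across pups. It may omit some real events.

Labelling strongly affects this number. Neonatal AAV9-syn-jGCaMP8f would spare us breeding, but gives something like 90% fewer detections than transgenic GCaMP6, judging crudely across mouse lines. That is tolerable when testing for nearly abolished activity in identically injected groups. Here it could set our stimulator an order of magnitude slower. We will therefore order Snap25-GCaMP6s breeders and take the target from their pups.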